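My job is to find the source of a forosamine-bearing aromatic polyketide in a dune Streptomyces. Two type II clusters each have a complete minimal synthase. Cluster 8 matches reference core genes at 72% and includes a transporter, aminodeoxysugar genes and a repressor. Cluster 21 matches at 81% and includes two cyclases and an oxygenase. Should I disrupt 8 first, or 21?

Those percentages compare machinery shared by pathways with quite different products, so they probably measure kinship more than chemistry. A producer can lose on every core gene. Reports from other labs are mixed, so I must test whether that applies here.

The sugar is what sets my compound apart, and it points to 8. Starting with 21 could leave me with a mutant that still produces. I could imagine 21 building the backbone for 8 to decorate, but 8 has its own synthase, so nothing calls for two clusters.

My hypothesis is that 8 makes everything. I'll run tblastn across the genome with the forosamine enzymes SpnO, N, Q, R and S. If all five fall in 8 near a glycosyltransferase, and comparing both clusters' transcripts shows that 8 tracks production, I'll disrupt its ketosynthase first, looking for product loss and rescue by complementation.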